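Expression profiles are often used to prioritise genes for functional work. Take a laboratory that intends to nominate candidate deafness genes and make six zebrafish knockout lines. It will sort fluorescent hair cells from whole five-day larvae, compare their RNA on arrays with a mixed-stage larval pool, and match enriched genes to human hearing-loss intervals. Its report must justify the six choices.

The choices are only as sound as the assignment of each transcript to hair cells. In comparable accessory-cell sorts, pancreatic enzymes can rank first and real markers around 100 to 150 or lower. A hair-cell line may share this problem, so a short list risks nominating digestive genes.

Begin by sorting transgenic and reporter-negative siblings identically. Measure elastase 2 and a known hair-cell marker by qPCR in both collections, five-day larvae and the pool. Prefer the five-day reference. If elastase remains enriched against it, try narrowing the gate when siblings give events, or removing the viscera otherwise, and verify that elastase falls while the marker persists. Then annotate at least 150 leading genes by tissue before matching intervals. Weak enrichment does not exclude a gene, since expression elsewhere masks it.

Should a pancreatic block appear, the report can safely say, "Pancreatic transcripts were enriched relative to the reference." Attributing them to hair cells, or to autofluorescent contaminants, from the ranking alone would go too far. Reserve the six knockouts for genes localised to hair cells by whole-mount in situ hybridization.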